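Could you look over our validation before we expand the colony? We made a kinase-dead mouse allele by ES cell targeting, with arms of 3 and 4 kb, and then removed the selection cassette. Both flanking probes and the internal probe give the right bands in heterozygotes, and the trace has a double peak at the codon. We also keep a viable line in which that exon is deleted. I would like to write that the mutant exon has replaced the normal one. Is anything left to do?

Yes. Cross your carriers to the deletion line and examine pups that inherit both engineered alleles. Targeting can duplicate a stretch longer than your Southern fragments, leaving a normal exon beside the mutant one. Your heterozygotes would conceal this, since their other chromosome supplies the normal band and base anyway.

1. Identify knock-in/deletion pups with assays specific to each allele.
2. Blot their DNA with a digest that distinguishes normal, targeted and deleted alleles, and sequence the exon.
3. If you see only targeted and deletion bands, with only the mutant base, write "replaced".
4. If a third, normal band remains, sequence the genome and map the duplication from depth and junction reads. Locate the mutant copy by pulsed-field blotting, and check cDNA and peptides for normal kinase, which could conceal your phenotype.

How often this happens is not well established, but one cross answers it for your line. Meanwhile, write that the mutation is present and the fragments are consistent with correct targeting.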